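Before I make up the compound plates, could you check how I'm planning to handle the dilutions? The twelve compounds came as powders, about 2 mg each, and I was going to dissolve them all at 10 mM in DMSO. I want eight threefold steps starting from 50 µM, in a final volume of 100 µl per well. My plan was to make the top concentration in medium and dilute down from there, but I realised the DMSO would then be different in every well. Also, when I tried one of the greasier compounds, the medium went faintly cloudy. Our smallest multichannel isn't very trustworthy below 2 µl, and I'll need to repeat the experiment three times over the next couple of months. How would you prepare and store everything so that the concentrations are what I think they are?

Do the serial dilution in neat DMSO, then dilute each point 1:200 into medium. Every well gets 0.5% DMSO, and you avoid carrying precipitate down the series.

1. Spin the vials and dissolve in anhydrous DMSO, using the exact mass and the molecular weight of the supplied salt form. For 10 mM, the volume in µl is mg × 100,000 divided by molecular weight, so 2 mg at 400 g/mol needs 500 µl. If the mass is only nominal, ask the supplier for the fill weight. Check that everything dissolves.

2. Put 45 µl of stock in the first well of a polypropylene plate and carry 15 µl into 30 µl DMSO seven times, mixing well and changing tips. This gives final concentrations from 50 µM to 23 nM.

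3. Split the series into four single-use plates of 6 µl per well, giving you a spare, and include DMSO-only wells. Foil-seal and store at -20 or -80 °C with the aliquoted leftover stocks. Warm and spin before opening, because cold DMSO collects water.

4. On the day, add 3 µl to 597 µl of warm complete medium in a deep-well block and mix immediately. Promptly replace the medium on your cells with 100 µl per well. If you can't remove the medium, mix 3 µl with 297 µl and add 50 µl to 50 µl, though this 2x intermediate precipitates more readily.

The cloudiness is almost certainly precipitate, so that compound's dissolved concentration was lower than intended. Before making the plates, incubate each compound's top three concentrations in your assay medium at 37 °C and check under the microscope at one hour and the next day. Start any offenders at their highest clear concentration, since filtering just leaves an unknown dose.

Check that your cells tolerate 0.5% DMSO, too. If they don't, dilute 1:1,000 for 0.1% and accept a 10 µM top dose.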